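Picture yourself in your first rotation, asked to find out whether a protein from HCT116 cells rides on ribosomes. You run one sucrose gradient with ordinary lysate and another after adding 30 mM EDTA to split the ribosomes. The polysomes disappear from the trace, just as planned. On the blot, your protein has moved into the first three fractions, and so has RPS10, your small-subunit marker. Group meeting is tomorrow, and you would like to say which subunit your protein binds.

You want to say the small one, don't you? But ask where the 18S rRNA is. EDTA takes away the magnesium that keeps rRNA tightly folded, and some proteins let go. At this dose, RPS10 appears to come off essentially completely. Your two proteins may simply be sitting together at the top while the small subunit lies farther down the tube. RPLP0 can fool you too, because part of it leaves the large subunit.

So take every fraction from both gradients, loading zone included, and extract RNA as well as protein. Find the 18S and 28S peaks in each. Don't borrow positions from the untreated tube, because loosened subunits sediment more slowly. Check that the rRNA is intact and the proteins are full length, which argues against degradation. Then lay your blots over that map.

Suppose your protein really is up there without rRNA. Have you ruled out subunit binding? No, because a genuine ribosomal protein does the same thing. The evidence on RPS10 is narrow and qualitative, so let your own RNA gel decide which markers you trust.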